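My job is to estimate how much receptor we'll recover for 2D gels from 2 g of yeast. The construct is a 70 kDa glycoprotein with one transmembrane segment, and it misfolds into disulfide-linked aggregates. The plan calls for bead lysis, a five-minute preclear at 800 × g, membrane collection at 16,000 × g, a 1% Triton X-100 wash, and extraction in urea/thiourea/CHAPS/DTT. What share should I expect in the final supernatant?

The obvious fear is losing aggregates with the unbroken cells, but five minutes at 800 × g is a suitably gentle preclear.

I'm more struck by the order of events, in which the membrane is dissolved first and the protein inside it only later. In that interval, misfolded molecules have nothing to keep them denatured and apart. Their aggregates can grow, probably as the unshielded hydrophobic segments meet.

Here the Triton wash opens that interval. I couldn't deduce whether our buffer would reverse the growth, but for yeast aggregates like these it can fail. So I should expect a low share, with most of the receptor possibly in the last pellet, and we might wrongly label the construct inherently insoluble.

I'll drop the Triton and put the drained membranes straight into 1 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. After an hour of mixing at room temperature, I'll spin at 16,000 × g for 45 minutes at 20°C. I'll boil the pellet in 4% SDS with DTT, blot equal proportions of both fractions, and divide the supernatant signal by their sum. With no detergent wash, that figure should be close to one.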